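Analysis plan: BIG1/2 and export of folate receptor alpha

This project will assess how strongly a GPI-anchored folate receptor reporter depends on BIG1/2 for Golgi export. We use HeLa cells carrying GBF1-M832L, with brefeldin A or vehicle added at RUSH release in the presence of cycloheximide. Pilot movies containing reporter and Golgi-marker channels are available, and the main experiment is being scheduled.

The primary comparison will be the inhibitor's effect with and without microtubules. Intact cells alone would understate dependence, because microtubule-dependent tubules can keep removing cargo after sorting fails.

We will cross vehicle and 10 µM brefeldin A with the presence or absence of 10 µM nocodazole, maintained from four hours before release. Nocodazole runs will qualify only if stacks disperse and controls export. An additional arm will test reversibility by removing brefeldin A at 60 minutes.

We will quantify all stacks for two hours and assess arrival separately. Declines will be fitted to A·exp(−t/τ) + C from the peak, or from the post-washout peak. Nondeclining traces will be reported as fractions retained. Across independent experiments, a greater inhibited/control τ ratio or a complete block in nocodazole will be taken to suggest a bypass.

Because cargo mixing is thinly documented, we will score tubule abundance and sharing with VSVG in cells with intact microtubules. Conclusions will concern microtubule-independent export, without assigning BIG1/2 a percentage of physiological traffic.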